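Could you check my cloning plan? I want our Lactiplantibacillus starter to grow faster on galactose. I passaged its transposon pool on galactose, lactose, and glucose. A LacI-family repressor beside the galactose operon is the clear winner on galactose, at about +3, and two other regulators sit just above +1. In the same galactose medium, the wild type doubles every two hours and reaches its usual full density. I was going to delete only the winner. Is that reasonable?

Yes, go ahead with the single deletion. A top score becomes misleading when the parent cannot use the substrate. Nearly the whole pool then stands still, a barely growing mutant looks spectacular, and it is worth building a double with a supported second repressor from the outset.

Your wild type doubles every two hours on galactose and grows to full density. Its pathway is already working, and your winner had to outrun growing competitors. A score of +3 means roughly three more doublings than a typical mutant over the experiment, which is the kind of advantage you want.

Check that independent insertions in the gene agree and that the signal holds across replicates. Make an in-frame deletion so that you leave the neighboring operon intact. Then compare it with the wild type in replicated galactose cultures, recording lag, rate, and final density. Include lactose and glucose to catch any cost, and complement the deletion to confirm the cause. The two smaller hits can wait until you know whether you need further improvement.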